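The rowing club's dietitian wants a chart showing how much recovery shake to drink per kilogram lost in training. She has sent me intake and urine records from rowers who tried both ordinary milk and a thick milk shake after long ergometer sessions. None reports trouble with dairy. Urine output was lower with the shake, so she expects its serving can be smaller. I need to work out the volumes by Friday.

Ordinarily I would scale servings by (intake − urine)/intake, but that treats stool water as retained. Concentrated milk can be malabsorbed after hard training, even by dairy-tolerant rowers, so smaller servings might leave them short.

I need stool weights for both drinks, and must subtract 75–90% of those weights as water. One extra 700 g loose stool among five rowers would erase about 120 ml of average urine savings. Until I have weights, I will ask about bowel movements, label retention an upper bound, and hold off reducing the serving.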